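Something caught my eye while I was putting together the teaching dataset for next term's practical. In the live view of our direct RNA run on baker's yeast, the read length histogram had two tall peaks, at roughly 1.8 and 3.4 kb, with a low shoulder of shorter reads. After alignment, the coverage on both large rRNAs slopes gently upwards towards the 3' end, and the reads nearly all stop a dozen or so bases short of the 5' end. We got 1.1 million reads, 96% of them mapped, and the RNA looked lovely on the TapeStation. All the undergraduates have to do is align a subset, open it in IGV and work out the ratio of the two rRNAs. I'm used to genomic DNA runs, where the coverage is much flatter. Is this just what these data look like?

Yes, that's just what direct RNA data from yeast rRNA look like, and it sounds like a good run for teaching.

The peaks are full-length 18S (1.8 kb) and 25S (3.4 kb). RNA enters the pore 3' end first, so any molecule that is broken or stops early contributes only its 3' portion, giving you both the gentle slope and much of the shoulder. The missing dozen bases are normal too, because the motor protein loses its grip at the 5' end and the last stretch slips through too fast to read. Genomic DNA looks flatter because its fragments start at random positions.

For the practical, I'd set it up like this:

- Use a reference containing one copy each of 18S and 25S. The standard yeast genome has two rDNA repeats, so reads map ambiguously and can vanish under a mapping quality filter.
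- Give each student about 10,000 randomly chosen reads, which is plenty and runs quickly on a laptop. Avoid length filtering, as it skews the ratio.
- Align with minimap2 using the map-ont preset, then sort and index with samtools.
- Count primary alignments for each rRNA with samtools view -c -F 2308, followed by the BAM file and reference name. IGV downsamples the reads it displays, so counting those would mislead.

The two rRNAs come from one precursor, so expect roughly 1:1 by molecule, although library preparation and broken molecules can shift the measured ratio. Counting bases instead gives something nearer 1.9:1 in favour of 25S, which is what the TapeStation's mass ratio reflects. Work through one subset beforehand so you know what answer to mark against.

Students will probably also spot coloured mismatch columns in IGV. Many of these are modified bases, especially pseudouridine read as C, and they make a nice extension question for anyone who finishes early.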